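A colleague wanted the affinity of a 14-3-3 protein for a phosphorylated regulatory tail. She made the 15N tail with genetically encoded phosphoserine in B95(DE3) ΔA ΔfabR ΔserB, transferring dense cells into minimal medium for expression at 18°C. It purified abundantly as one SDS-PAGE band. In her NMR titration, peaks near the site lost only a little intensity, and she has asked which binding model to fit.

Hold off on fitting until a Phos-tag gel shows how much tail is phosphorylated. This host has no RF1, and dense, cool labelling lets ordinary amino acids replace phosphoserine in up to 90% of chains. The persistent peaks may belong to those chains, making the assumed ligand concentration and the affinity wrong.

If so, remake the tail by diluting a starter 1:100 into complete labelled medium, inducing at OD600 0.6–0.8 and expressing at 37°C, or down to 25°C if solubility requires. Look for roughly 80–90% shifted protein, then titrate again using the measured phosphoprotein concentration.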